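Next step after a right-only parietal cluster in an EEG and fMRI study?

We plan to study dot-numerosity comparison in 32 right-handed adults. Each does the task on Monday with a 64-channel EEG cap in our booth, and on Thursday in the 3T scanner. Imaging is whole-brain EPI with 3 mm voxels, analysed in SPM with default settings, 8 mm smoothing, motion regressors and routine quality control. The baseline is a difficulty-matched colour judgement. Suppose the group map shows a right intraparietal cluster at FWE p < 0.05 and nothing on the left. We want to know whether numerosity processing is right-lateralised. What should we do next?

A cluster on the right and none on the left would tell you that one side cleared a threshold. The left could sit just below it with nearly the same effect, which is quite plausible with 32 people and FWE correction. Your question needs a comparison between hemispheres within each person, and you will already have the data for that.

The tempting way is to flip the contrast images and subtract. However, SPM's default normalisation uses tissue maps averaged from real brains, and those retain their asymmetries. The intraparietal sulcus differs in course and depth between sides, so a mirrored coordinate can pair grey matter on the right with a different bank, or partly with fluid, on the left. Smoothing at 8 mm softens this, but a consistent offset does not average away across participants, and it could turn equal responses into an apparent difference. That risk should shape the analysis.

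The colour baseline worries me less. It is matched for difficulty, which limits any right-sided contribution from general effort, and button presses should subtract out provided both tasks use the same hand. Your conclusion will simply be about numerosity relative to colour. Monday's EEG session makes Thursday a second exposure, but both conditions get that practice, and I see little reason for it to create a hemispheric difference. Nor would the EEG settle the matter, since scalp asymmetry depends on how the sources are oriented in the folds.

So I would define left and right intraparietal regions from each participant's own structural scan, using the same anatomical labelling and ignoring the observed cluster, which would bias selection towards the right. Extract the mean numerosity-minus-colour estimate from each, then run a paired test and report the difference with its confidence interval. A reliable positive difference supports a rightward bias, while an interval spanning zero leaves lateralisation unestablished. I am confident this is the right next step, and it needs no further scanning.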